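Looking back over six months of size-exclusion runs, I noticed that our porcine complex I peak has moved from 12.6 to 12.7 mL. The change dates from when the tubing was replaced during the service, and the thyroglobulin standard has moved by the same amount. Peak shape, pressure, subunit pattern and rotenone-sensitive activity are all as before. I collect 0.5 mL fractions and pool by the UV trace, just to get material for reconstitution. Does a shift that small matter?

No, it doesn't matter. Thyroglobulin moved by the same amount when the tubing was replaced, so the extra 0.1 mL is simply a change in the volume of the flow path. With peak shape, subunits and activity unchanged, your complex I is behaving as before.

Carry on pooling by the UV trace and reconstituting as usual. If the replaced tubing included the stretch between the detector and the fraction collector, check that the delay volume in the software was updated, though even a 0.1 mL error is only a fifth of a fraction. Note the service date in the log and treat 12.7 mL as the new normal.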